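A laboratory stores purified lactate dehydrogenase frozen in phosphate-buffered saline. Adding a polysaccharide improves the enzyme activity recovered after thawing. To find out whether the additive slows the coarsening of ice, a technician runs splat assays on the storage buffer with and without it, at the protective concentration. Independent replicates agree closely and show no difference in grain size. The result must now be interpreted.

A negative result in buffer can mislead when an additive is used to freeze cells, because some additives may inhibit ice recrystallization only when cells are present. Such work calls for comparing additive plus cells with buffer plus cells as well. Here, however, the stored material is a purified enzyme, so there are no cells to change the additive's behavior. The ordinary comparison is appropriate. Divide the mean largest grain size with additive by that without, give the uncertainty, and report no detectable inhibition at this concentration. Then investigate other explanations for the protection.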